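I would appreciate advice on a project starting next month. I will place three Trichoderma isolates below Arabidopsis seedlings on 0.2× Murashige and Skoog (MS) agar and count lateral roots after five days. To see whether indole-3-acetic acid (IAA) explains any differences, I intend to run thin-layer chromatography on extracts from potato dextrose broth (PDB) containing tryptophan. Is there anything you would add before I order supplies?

Order enough MS to grow all three isolates in it as a liquid, alongside the PDB. An isolate can branch roots on MS agar and give IAA in tryptophan-fed PDB, yet show none in liquid MS with the same supplement. Other isolates do give an IAA-position spot in fed MS, so one cannot stand in for the rest.

Shake 10⁶ spores/mL in each medium at 25°C for 48 h. Divide the mycelium between fresh medium with and without 10 mM L-tryptophan and continue for 48 h. Extract the filtrates at pH 3 with ethyl acetate in the dark. Include MS spiked with IAA, and repeat the extraction if you fail to recover it.

Look for a spot with the standard's position and colour that depends on tryptophan. Then test each extract on DR5::GUS auxin reporter seedlings against solvent and IAA controls.

Shortlist IAA for isolates that pass both tests in MS, and don't explain the others' root counts with their PDB spots. Reserve co-culture plates from all three for mass spectrometry, and draft the mechanism after that.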